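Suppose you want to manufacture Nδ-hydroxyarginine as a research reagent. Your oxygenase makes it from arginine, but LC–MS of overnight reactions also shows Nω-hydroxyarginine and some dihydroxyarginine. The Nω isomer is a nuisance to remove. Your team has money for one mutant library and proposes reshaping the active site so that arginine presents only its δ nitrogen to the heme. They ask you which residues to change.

Before choosing residues, find out where the impurity comes from. Dihydroxyarginine can lose a hydroxyl spontaneously, and losing the δ hydroxyl leaves the Nω isomer. An enzyme with a perfectly selective first step could therefore give you this mixture, and your library would target a fault that does not exist.

So run a fresh reaction, quench it while dihydroxyarginine is plentiful, and remove the protein. Add an internal standard and measure each isomer immediately. Leave the vial on the bench, then measure it that evening, the next day and the next week. If Nω climbs as dihydroxyarginine drops, it is forming without enzyme.

That alone does not exclude direct attack. The evidence for this route is slim, and nitric oxide synthase certainly hydroxylates Nω directly. Check whether the decay is fast enough to matter overnight, and whether Nω trails the dihydroxy compound early in the reaction.

If so, try stopping earlier with arginine in excess, and aim your library at suppressing the second oxidation. If Nω appears first, repositioning arginine makes sense.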